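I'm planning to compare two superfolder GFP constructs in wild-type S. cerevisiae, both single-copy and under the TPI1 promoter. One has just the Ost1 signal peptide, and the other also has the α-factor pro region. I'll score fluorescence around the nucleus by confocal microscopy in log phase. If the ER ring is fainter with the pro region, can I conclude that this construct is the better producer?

Best answer: You would be judging final output by how empty an intermediate compartment looks. A queue shrinks whenever departures speed up, even if total traffic is unchanged, and it tells you nothing about where the traffic ends up.

Your queue is the ER. The pro region promotes departure through the receptor Erv29, so a fainter ring is plausible. But in the Golgi, Vps10 can redirect GFP to the vacuole, and the hybrid is more vulnerable to this for reasons still unexplained. It may secrete only about a third as much, though that figure is inferred. Your images could therefore select the poorer producer.

For this GFP, the pro region raises yield primarily by rescuing posttranslational entry into the ER. Ost1 works cotranslationally and doesn't need it, so favour the direct fusion in your host, despite any visible ring and despite the hybrid's success in Pichia.

Reports from other labs vary, especially with other proteins, so test that preference. Add the complete α-factor leader as a third construct, immunoblot cells and medium, and inspect product size for incomplete cleavage. Use FM 4-64 to identify any vacuolar fluorescence, and rank the strains by properly processed GFP in the medium.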